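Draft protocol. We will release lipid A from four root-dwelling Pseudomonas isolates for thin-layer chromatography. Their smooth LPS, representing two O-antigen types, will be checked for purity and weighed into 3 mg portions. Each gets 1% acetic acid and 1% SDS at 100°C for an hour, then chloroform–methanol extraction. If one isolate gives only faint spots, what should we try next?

Comments. Too little starting material is unlikely, given the purity checks and weighing. However, the isolates differ while their treatment doesn't, and a default underrates whatever works best elsewhere. RNA-making enzymes that prefer mild acid look similarly unproductive in the standard enzyme's alkaline buffer.

Faint spots could thus reflect LPS that needs stronger hydrolysis. Loading more extract would only darken a possibly unrepresentative pattern. Strains of one species can differ about fourfold in the acid, SDS and time needed for cleavage. Whether these do remains to be checked:

1. Compare each isolate's treated and untreated LPS on a silver-stained gel, including a strain known to cleave.
2. If a ladder persists, increase both reagents to 2%, then 4%, taking hourly aliquots for four hours.
3. Use the least severe conditions that remove it, since overtreatment degrades lipid A.
4. After escalation, hydrolyse an independent preparation in 1 M acetic acid at 100°C for 1.5 to 4 hours and compare the products.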